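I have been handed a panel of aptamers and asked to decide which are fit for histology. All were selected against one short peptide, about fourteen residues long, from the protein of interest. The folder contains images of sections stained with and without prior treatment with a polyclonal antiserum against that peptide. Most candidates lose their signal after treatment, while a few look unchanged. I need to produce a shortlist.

My first impulse is to strike out everything that still stains. But an epitope can be just seven or eight residues long, so the antibodies may leave half the peptide free, however much serum is added. Evidence on how often this happens is thin, so I must check directly.

I will capture the antiserum's antibodies on protein A beads, wash, and give half the beads 3 µM peptide for an hour. After three washes, both halves get 1 µM aptamer for an hour, with each candidate tested separately. I will wash three times, elute with 0.15 M NaOH, neutralise with equimolar HCl, and quantify replicates by real-time PCR against standards. Enrichment is copies with peptide divided by copies without. If an unblocked candidate is enriched while a blocked one stays near background, separate epitopes are supported.

The tissue signal needs its own test. Pre-incubating and staining with 250 nM aptamer plus a 50-fold molar excess of recombinant target should reduce it, while sparing an unrelated aptamer's staining. Candidates passing both tests stay, subject to pull-down and blotting of endogenous protein. Meanwhile, I will mark them unresolved.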